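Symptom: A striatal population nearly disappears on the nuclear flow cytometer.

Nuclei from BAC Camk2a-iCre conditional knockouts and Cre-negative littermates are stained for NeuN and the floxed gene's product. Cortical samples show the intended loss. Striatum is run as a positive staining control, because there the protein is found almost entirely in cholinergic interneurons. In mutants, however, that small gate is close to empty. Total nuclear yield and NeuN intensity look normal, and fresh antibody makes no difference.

Cross the driver to a Cre reporter and measure the fraction of striatal choline acetyltransferase (ChAT)-positive cells labeled. Despite its projection-neuron reputation, this line recombines in roughly 80% of these interneurons, so efficient deletion should shrink your gate by about 80–90% even with perfect staining. That estimate rests on limited evidence and varies by locus. Next, count ChAT-positive cells in matched sections, since the gate cannot distinguish missing protein from missing neurons. Normal density with protein loss indicates deletion in surviving cells. Use Cre-negative striatum as your staining control.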